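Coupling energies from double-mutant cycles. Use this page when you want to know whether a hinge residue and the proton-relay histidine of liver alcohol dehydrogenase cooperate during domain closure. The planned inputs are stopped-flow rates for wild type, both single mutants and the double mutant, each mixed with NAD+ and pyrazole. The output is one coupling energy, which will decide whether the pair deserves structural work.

1. Collect NAD+ and trap series for all four proteins with both pyrazole (2–20 mM, 293 nm) and trifluoroethanol (4–30 mM, protein fluorescence). In horse liver H51Q, a pyrazole-specific step lowers the limiting rate about 30-fold relative to trifluoroethanol. A cycle built on that rate compares different steps. For other relay mutants, treat a slow single-trap rate as unassigned.
2. Extract limiting rates with a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol, then compare defects. Saturation alone cannot isolate closure, because extra trap does not accelerate a later first-order step.
3. Stop assigning a defect to closure if it largely disappears with the faster trap. Test a persistent one with caprate (0.06–0.28 mM, fluorescence), which need not deprotonate.
4. Fit both step orders globally. Discard models whose constants before trapping differ greatly between traps, because those steps are shared.
5. Report closure constants as model-dependent, since a scheme without prior closure can also fit. Calculate the coupling as −RT ln[(k_double × k_WT)/(k_hinge × k_relay)], taking all four constants from global fits of the fast trap's fluorescence.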